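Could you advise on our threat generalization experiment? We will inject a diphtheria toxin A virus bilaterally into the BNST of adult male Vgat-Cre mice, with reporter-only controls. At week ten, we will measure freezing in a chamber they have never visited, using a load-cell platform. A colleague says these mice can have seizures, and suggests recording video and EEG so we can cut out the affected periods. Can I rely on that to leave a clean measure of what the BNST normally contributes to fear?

What stands out is the unfamiliar chamber at week ten. Essentially all males with this ablation are epileptic by two months, and they seize particularly in new surroundings. Without a check, your platform could count a motionless seizure or its aftermath as freezing, and you would credit the difference to fear.

Video with EEG is a sensible place to start. It detects these seizures, but cutting them out may not give you a clean measure, since chronic epilepsy could also alter behavior between attacks. I would proceed as follows.

1. Film both groups through a transfer to a new cage at about two months and again at your testing age. Keep watching during the experiment, as brief or rare events can slip past a screen.
2. Have someone unaware of group assign modified Racine scores: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death.
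3. Review every unexplained death. Expect to lose more than a third of the ablated mice if you keep them for four months.
4. If there are seizure signs or unexplained immobility, implant a subset of each group with frontal and parietal skull screws and a cerebellar reference. Sample at 1 kHz, synchronized with video, from the transfer to the end of the freezing test.
5. Match each immobile bout to the trace. Look for epileptiform discharges, and for the high-amplitude bursts followed by flattening that identify generalized seizures.
6. Calculate freezing with and without seizures and their recovery periods.

Acute reversible inhibition might get you closer to normal function, provided you check it with EEG too. For this cohort, budget for the implants now, and if the mice seize, present even the trimmed freezing scores as effects of an ablation that also causes epilepsy.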